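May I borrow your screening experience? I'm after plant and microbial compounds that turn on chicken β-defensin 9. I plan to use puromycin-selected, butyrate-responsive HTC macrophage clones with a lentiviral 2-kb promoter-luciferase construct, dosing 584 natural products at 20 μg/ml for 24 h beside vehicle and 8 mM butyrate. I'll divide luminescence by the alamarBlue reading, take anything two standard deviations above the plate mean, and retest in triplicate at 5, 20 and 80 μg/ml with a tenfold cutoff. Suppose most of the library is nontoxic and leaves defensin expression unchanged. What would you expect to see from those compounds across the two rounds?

The numerator measures active luciferase, while the denominator measures the cells' ability to reduce resazurin. A nontoxic compound that affects neither gives the same ratio as vehicle, so the question is how often something other than defensin induction could shift that ratio enough.

One possibility is a response peculiar to the reporter. A compound could open chromatin at the integration site, or bind and stabilise luciferase, without affecting the native gene. Such compounds exist, but they should be a small minority of the library. Enzyme stabilisation usually gives increases of a few fold, short of the tenfold cutoff. Chromatin-active compounds could exceed it, but many would also induce the native gene, as butyrate does. This is a reason to confirm the survivors, with little bearing on the inactive majority.

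The denominator can also mislead, because coloured or redox-active natural products can alter the alamarBlue signal. Extra dye reduction lowers the ratio, whereas quenching raises it. A modest distortion could pass the first round, but a tenfold result would require about 90% of the reading to disappear. That is unlikely for a nontoxic compound and would be obvious in the raw values.

The inactive compounds should therefore cluster around the vehicle ratio, well below butyrate. Because the first threshold is relative, some will cross it even if the library contains no inducers. Normally distributed noise would send about 2.3% forward, or roughly 13 of 584, with fewer on plates where strong hits inflate the standard deviation. Butyrate wells should be excluded from that calculation. On retesting, these chance hits should return to about onefold at 5, 20 and 80 μg/ml, perhaps with some toxicity at the top dose, and essentially none should reach tenfold. The two rounds should remove them as intended, leaving a short list for RT-qPCR of endogenous β-defensin 9.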